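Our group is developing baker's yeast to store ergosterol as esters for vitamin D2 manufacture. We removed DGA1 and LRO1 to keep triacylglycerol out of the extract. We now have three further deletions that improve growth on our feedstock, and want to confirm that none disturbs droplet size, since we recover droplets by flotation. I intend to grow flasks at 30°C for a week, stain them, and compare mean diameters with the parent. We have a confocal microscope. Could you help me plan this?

Change the incubation to 37°C for 24 hours. Without triacylglycerol, your yeast will carry only sparse little droplets at 30°C, and even losing seipin, a core assembly factor, would look minor. You could easily clear a harmful deletion. One warm day boosts steryl ester and droplet abundance enough to make seipin defects obvious, so you can skip the week.

1. Build sei1Δ or ldb16Δ in your parent as a known defective reference. Use at least three biological replicates of every strain.
2. From overnight starters, seed synthetic medium lacking inositol, with 2% glucose, at OD600 0.1.
3. Shake at 200 rpm for 24 hours, one set at 37°C and another at 30°C. Check that all are stationary and alive, because heat sensitivity would muddy the result.
4. Add 1 µg/mL BODIPY 493/503 and take stacks spanning whole cells at your best resolution.
5. Threshold maximum projections and divide touching droplets by watershed. For objects with circularity of 0.8–1.0, take the long axis of a fitted ellipse as the diameter. Examine discarded objects for clumps.
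6. Collect around 1,500 diameters per strain, plus counts from 100 or more cells, whether or not they contain droplets.
7. Plot sizes in 0.05 µm bins and compare Gaussian with log-normal fits using Akaike's criterion. Expect a roughly Gaussian parent. A defective strain can spread both ways while keeping the same mean.

Clear a deletion only if warming gave the parent more droplets and the reference is distinctly abnormal. As a guide, expect about two thirds of warm parental cells to hold three or more.

Evidence for this added sensitivity comes from seipin complex mutants, and your genes may respond differently. Heat also shifts membrane lipids and diacylglycerol. For an unheated check, put the deletion into a dga1Δ lro1Δ are1Δ are2Δ strain with galactose-inducible ARE1, grow it in raffinose, add 2% galactose, and compare droplet emergence and 24-hour morphology with controls.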